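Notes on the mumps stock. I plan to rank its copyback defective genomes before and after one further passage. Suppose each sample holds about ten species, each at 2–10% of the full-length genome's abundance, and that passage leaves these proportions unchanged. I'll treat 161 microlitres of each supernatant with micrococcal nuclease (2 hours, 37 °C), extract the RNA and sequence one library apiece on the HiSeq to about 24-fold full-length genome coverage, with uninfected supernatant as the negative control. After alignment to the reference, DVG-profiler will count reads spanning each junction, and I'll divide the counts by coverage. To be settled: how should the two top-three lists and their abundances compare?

The two top-three lists will probably disagree, and the abundances will appear to shift, even though nothing has changed. At this depth the ranking is mostly chance.

The question is whether sampling noise is small beside the differences between species, and here it is not. At 24-fold coverage, a species at 2–10% of the full-length genome gives roughly 0.5–2.4 junction reads on average, and fewer once reads with too little sequence on one side are discarded. Even before that loss, Poisson sampling gives a 2% species about a 60% chance of being missed, and a 10% species about a 9% chance. Most counts will be between zero and three, with many ties.

Each read moves the estimate by about four percentage points. A species that gives one read before passage and three afterwards would seem to triple, from about 4% to 12%. I should expect only one or two names in common between the lists, where random picks would share about one. Dividing by coverage cannot remove this noise, and the negative control does not measure it.

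I will aim instead for roughly 10,000-fold coverage, giving a hundred or more usable reads per junction, and prepare three independent extractions and libraries per sample. Species with similar abundances may still swap places, so I will report intervals and attribute a change to passage only when it exceeds the variation between replicates.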